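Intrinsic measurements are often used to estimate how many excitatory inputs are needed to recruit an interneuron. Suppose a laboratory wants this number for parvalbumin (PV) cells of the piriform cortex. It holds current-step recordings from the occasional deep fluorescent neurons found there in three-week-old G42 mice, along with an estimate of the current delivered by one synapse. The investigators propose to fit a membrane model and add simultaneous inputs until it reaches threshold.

The answer depends above all on whose membrane is being modeled. When a reporter labels few cells in a region, those cells need not be a small sample of its familiar targets. Piriform G42 neurons lack the fast-spiking behavior of their neocortical counterparts: they adapt, produce spikes about 1 ms wide and peak near 70 Hz. Their resistance is around 450 MΩ, against roughly 75 MΩ for local PV-Cre cells.

Because steady depolarization equals current multiplied by resistance, 20 pA moves the former about 9 mV and the latter only 1.5 mV. The gap is smaller for brief synaptic currents, but the proposed model would still tend to underestimate the input that PV cells require.

Before fitting, therefore, compare the labeling with a PV stain and obtain piriform PV-Cre recordings. Standardize the intrinsic properties of both groups as z-scores and cluster them by Ward's method. If the groups separate, calculate recruitment from the PV-Cre cells alone. The figures above are provisional and apply to juveniles, so the final model should use the laboratory's own measurements.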